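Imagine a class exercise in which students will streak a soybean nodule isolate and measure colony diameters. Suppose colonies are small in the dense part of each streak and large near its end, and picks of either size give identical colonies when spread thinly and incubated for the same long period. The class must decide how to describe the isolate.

**1. When do two colony types suggest two organisms?**

They do so when both keep returning from single colonies under uniform conditions. Distinct bacteria can remain together through streaking and soybean nodule passage.

**2. Which detail decides this case?**

The size difference vanishes at equal spacing and age. It reflects crowding and is not inherited.

**3. What should the class do?**

No special separation is needed. The students should streak as usual, measure well-spaced colonies of the same age, and report one colony type.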